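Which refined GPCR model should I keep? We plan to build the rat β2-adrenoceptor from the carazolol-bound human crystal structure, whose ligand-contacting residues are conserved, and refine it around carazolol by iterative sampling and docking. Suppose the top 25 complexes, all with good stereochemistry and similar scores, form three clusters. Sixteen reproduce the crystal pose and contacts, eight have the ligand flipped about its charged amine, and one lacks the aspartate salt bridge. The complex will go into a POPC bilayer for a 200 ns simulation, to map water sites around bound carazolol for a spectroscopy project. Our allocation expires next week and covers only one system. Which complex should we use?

The template is a human receptor crystallized with the same ligand, and the residues touching carazolol are conserved in rat. Similar scores and good stereochemistry do not separate the 25 complexes, so agreement with the experimental pose is the strongest evidence available. That points to the cluster of sixteen.

The lone complex without the aspartate salt bridge gives up the central anchor for this ligand class, with no compensating evidence. The eight flipped complexes keep the amine in place but relocate the carbazole and its contacts. Approximate scoring functions can easily rate both placements of a flat, hydrophobic ring system alike, so their number does not imply a real second population.

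For the crystal-like choice to prove wrong after sound modeling, rat would have to bind carazolol differently, with template bias hiding the difference. The sixteen are indeed not independent confirmations, since all inherit one starting structure. However, a true flip would require distant substitutions or the membrane to overturn the pose of a very tightly bound ligand in an otherwise conserved pocket. Nothing here suggests that. Crystallization modifications lie mainly on the cytoplasmic side, and an inactive receptor suits this inverse agonist, so those concerns are weak too.

The water map is more likely to be affected by initial hydration, because buried cavities may exchange water slowly relative to 200 ns. That can be handled during ordinary setup and gives no reason to change the pose or spend the expiring allocation comparing clusters.

I would keep the most central member of the sixteen-complex cluster and build the POPC system from it now. My one precaution would be to hydrate the pocket and internal cavities before restrained equilibration, carrying over the crystallographic waters that fit, so that an initially empty cavity is not mistaken for a dry site. I am very confident that this is the right starting complex, although the resulting water sites will remain predictions for the spectroscopy to test.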